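Can you repair something by taking more of it away? Cell biologists find the targets of one membrane protein by attaching an enzyme that tags whatever it binds. A nearly complete version tags almost nothing, while small soluble pieces work well, possibly because the enzyme can reach its targets more easily.

Developmental biologists meet something comparable in the DNA switches that control genes. Disabling one kind of binding site can erase a stripe of gene activity in a fly embryo. Disabling a second kind brings it back, because those sites served a repressor that the first had been restraining.

No molecular mechanism unites these cases. What they share is a capable remainder, hidden by something still attached.

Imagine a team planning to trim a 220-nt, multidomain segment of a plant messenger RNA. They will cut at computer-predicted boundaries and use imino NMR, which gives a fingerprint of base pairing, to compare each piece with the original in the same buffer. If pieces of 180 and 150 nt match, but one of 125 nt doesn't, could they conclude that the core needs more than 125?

That inference treats a failed piece as proof that something vital is gone. But like the bulky fusion or the silent switch, it may contain an obstacle, perhaps half of a double helix that now sticks to the wrong partner. The team would overstate the core's size. They could safely say only that this pair of ends fails.

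An RNA's fold can break and then recover as it shrinks. Whether this one does so needs testing, and one bold cut won't settle it, because a single end nucleotide can be decisive without predictions or chemical probing revealing it. The team should trim both ends in steps of ten, then unequally, continuing below 125 nt. Where neighbouring fingerprints change, they should move one end a nucleotide at a time, seeking the shortest piece with every core signal and no new ones.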